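Read hastily, some reaching experiments show that unconscious learning improves the second time around. It is measured on trials where people are told not to aim, but they probably keep aiming a little. Because they aim more when relearning, the leftover strategy passes for improvement.

Yeast researchers can be misled by plates on which an enzyme's gene is supposedly off. A potent enzyme can still hinder growth there, probably through leaky expression, so those plates really test a low dose. Both reference conditions appear to contain some of what they should exclude.

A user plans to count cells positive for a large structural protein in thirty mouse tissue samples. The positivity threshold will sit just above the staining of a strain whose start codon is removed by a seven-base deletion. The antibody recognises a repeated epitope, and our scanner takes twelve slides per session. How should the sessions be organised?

This strain is another nominally silent reference, and the repeated epitope makes a trace easier to see, as the enzyme's potency does in yeast. Any real signal in it would raise the threshold, so dim positive cells would be lost in every session.

Schedule a pilot before the thirty samples. Mutations at the start codon can leave up to roughly 10% of normal protein, probably made from a later ATG, even when discovery mass spectrometry detects none. Bring wild type, your strain and an independent gene deletion with verified locus and no transcript, all stained together. Overexpose the normally brightest cells to look for a remainder, and compare unsaturated intensities across replicates. Unless your strain matches the deletion, reserve a slide in each session for the deletion and set the threshold from that.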